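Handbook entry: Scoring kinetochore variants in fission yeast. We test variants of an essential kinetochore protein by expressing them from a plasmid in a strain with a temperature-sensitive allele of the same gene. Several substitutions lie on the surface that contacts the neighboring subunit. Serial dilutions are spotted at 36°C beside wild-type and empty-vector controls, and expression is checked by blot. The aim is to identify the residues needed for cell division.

1. Score the same plasmids with the resident protein removed, by promoter shutoff or shuffling in a deletion strain. Heat-inactivated protein may linger on the neighboring subunit. Wild type outcompetes it, but a weak binder may lose and look defective despite equal expression.
2. Confirm removal with a blot that distinguishes the two products, because a dead vector control shows only lost activity.
3. Include variants that grew well. If the protein self-associates, mixed assemblies may conceal defects.
4. Compare both hosts at 36°C, so that relief from heat cannot explain recovery. If available, add a partly defective variant with normal binding, which should score alike in both.
5. Repeat any chromosome segregation measurements after removal, since they share the bias.
6. Assign persistent defects to the variant. Recovery confined to weak binders suggests competition, which you can test by restoring the temperature-sensitive protein.

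The evidence is limited and differs among labs, so check your own protein. A resident that is degraded or stops binding when warmed will not compete.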